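Tests that rely on the same fragile step can be unanimous and wrong. Biologists identify bacteria by aligning gene sequences and building family trees. Among close relatives, a slightly faulty reference alignment can give the wrong genus, and switching tree methods cannot expose it, because each inherits that alignment.

Likewise, milling a delicate drug with a carrier can deplete it, probably through heat and shear. Melting behaviour, diffraction and infrared spectra may nevertheless all indicate a successful product, since all three take the drug's survival for granted.

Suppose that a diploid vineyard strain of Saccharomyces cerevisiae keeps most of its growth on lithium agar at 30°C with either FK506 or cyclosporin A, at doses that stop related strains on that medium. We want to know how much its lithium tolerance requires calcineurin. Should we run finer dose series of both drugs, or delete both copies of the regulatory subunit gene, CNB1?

Finer series repeat a common assumption, and repetition cannot expose its failure. The drugs correspond to the tree methods, and adequate inhibition to the alignment or the surviving drug. If both compounds fall short, calcineurin will seem less important than it is.

In a tolerant Cryptococcus gattii strain, these inhibitors do understate dependence, despite using different binding proteins. For vineyard yeast that is a suspicion, which deletion can settle. Spot two independent mutants beside treated and untreated parent, in fivefold dilutions, with and without lithium. A greater lithium defect in the mutants than in the treated parent would suggest incomplete inhibition. Then compare triplicate shaken cultures, because growth that a mutant retains on agar may not carry over to liquid.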